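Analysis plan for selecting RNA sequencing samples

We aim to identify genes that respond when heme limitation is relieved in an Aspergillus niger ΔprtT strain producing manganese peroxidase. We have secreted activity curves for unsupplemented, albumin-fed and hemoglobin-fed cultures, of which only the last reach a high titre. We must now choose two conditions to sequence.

Sequencing hemoglobin against albumin could mislabel protein responses as heme responses. Albumin recovers little of a boost that heme-free proteins can fully reproduce.

We will first test 5 g/L soy protein and 7.5 g/L skim milk, dividing each blank-corrected gain over unsupplemented cultures by hemoglobin's gain at matched time and protein dose. Ratios near or above one will redirect sequencing to protein versus no supplement.

Because published experience is inconsistent, we will also test fresh hemin, alone and with protein. It may do nothing, and only a benefit will justify a heme contrast.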